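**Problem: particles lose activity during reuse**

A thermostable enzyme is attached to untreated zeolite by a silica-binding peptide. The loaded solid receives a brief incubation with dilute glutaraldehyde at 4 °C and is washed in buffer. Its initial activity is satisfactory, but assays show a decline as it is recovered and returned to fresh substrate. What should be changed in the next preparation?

Untreated zeolite lacks amines, so glutaraldehyde can secure the enzyme only by building a network between proteins. Dilute reagent, used briefly in the cold, leaves that network incomplete. At 0.5%, something like half the enzyme may remain able to leach.

Raise the final concentration to 10% by mixing two volumes of 25% stock with three of pH 6 buffer. Treat for 1.5 hours at 4 °C and wash. Evidence covers only a few glycosidases, so confirm that your particles stay active and that 1 M betaine, pH 6, releases no activity while stripping an uncrosslinked control.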